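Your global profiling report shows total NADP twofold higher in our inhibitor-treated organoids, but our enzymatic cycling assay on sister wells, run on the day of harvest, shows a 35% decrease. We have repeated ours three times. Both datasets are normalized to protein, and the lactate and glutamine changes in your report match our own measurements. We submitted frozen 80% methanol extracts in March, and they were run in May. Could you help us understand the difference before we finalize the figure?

I'd use your cycling assay for the figure in place of our total NADP value. Your measurement was fresh and reproducible, whereas global profiling of two-month-old methanol extracts can get even the direction of a change in this pool wrong. Treatment can alter the extract's chemistry, so losses need not cancel between groups, and protein normalization cannot correct that. Lactate and glutamine are much more stable, so their agreement supports sample identity without validating NADP.

The exact cause is uncertain, but there are three explanations worth checking, with the likeliest first:

- Our value may mostly represent NADP+, because NADPH degrades or oxidizes during extraction, storage and any drying. If your inhibitor oxidizes the pool, NADP+ can rise while the total falls. For illustration, going from 20 NADP+ and 80 NADPH to 40 and 25 doubles NADP+ but lowers the total by 35%. Fresh extracts with both forms quantified would resolve this.
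- Our signal may be distorted by an overlapping peak, poor integration or different ion suppression between groups. Reviewing the chromatograms and using a labeled internal standard would address that.
- The inhibitor may interfere with your cycling enzyme, which repeats would not reveal. Spike known amounts of NADP+ and NADPH separately into the lysis buffer for treated and control wells. If recovery is lower in the treated ones, dilute them or use standard addition.

The quickest check needs no new samples. Ask us which peaks made up "total NADP," whether NADPH was detected, whether identities were confirmed with standards, and how they behaved in the pooled QCs. Also look at NADP precursors and pentose phosphate intermediates in our report. Changes at odds with a larger pool are a further warning, though agreement would not prove our value right. Meanwhile, measure the two forms separately in your assay, heating split lysates at 60 °C for about 15 minutes in acid to retain NADP+ or base to retain NADPH. Higher NADP+ with a lower total would reconcile the results and could be a finding in itself.

If you need independent confirmation, arrange targeted LC-MS on fresh organoids, extracted in cold acidic acetonitrile/methanol/water, promptly neutralized and run that day without drying, with each form calibrated separately. Rerunning the March extracts won't recover lost NADPH. Provided your spike recovery is good and differs between groups by much less than your 35% effect, you can finalize the figure, stating that NADP was measured enzymatically at harvest and that global profiling disagreed.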